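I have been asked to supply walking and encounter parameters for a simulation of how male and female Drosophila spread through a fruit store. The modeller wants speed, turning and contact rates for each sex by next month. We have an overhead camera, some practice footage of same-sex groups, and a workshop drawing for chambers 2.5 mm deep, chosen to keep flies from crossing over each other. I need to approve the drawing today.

I will change the depth to 3 mm. A tight lid alters walking more in females, probably through their size, and the simulation would inherit that as biology. Seeing flies walk at 2.5 mm would not clear that untested height. Nor do I need perfect identities, because I will take one mean per single-sex video, which swaps barely move. I will hand-correct a few to check, and supply edge and centre values separately, as overall means can hide distortions. Since 3 mm is not a proven optimum, unusually large flies would need a two-height pilot.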